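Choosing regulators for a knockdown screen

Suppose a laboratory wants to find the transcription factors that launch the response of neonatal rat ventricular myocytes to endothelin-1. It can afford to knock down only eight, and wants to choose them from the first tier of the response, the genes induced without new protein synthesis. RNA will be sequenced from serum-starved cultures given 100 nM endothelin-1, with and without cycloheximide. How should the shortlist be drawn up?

Expression data of this kind arise from overlapping waves of transcription. Immediate early genes are switched on by factors the cell already holds, while second phase genes wait for new protein. Cycloheximide separates the waves by blocking translation, but it also changes many cardiomyocyte RNAs on its own.

The harvest time strongly affects the result. In these myocytes, the drug reduces the induction of a subset of transcripts by 20–80% at 1 h, with no clear reduction remaining at 2 h. Whether they need new protein or are merely delayed by drug side effects is unsettled. A shortlist based on 2 h alone would put them in the first tier and risk spending knockdowns on them. The following procedure exposes them.

1. Select the induced transcripts from an endothelin-1 time course, noting when each first rises.
2. Prepare untreated, stimulus-only, cycloheximide-only and combined cultures in three independent replicates. Apply the drug at 20 μM, 10 minutes before stimulation.
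3. Harvest every condition at both 1 and 2 h. The first harvest reveals inhibition that later disappears, and the second covers transcripts that rise only then.
4. Class as immediate early any transcript that cycloheximide alone induces more than twice as strongly as the stimulus does, since it rises without new protein.
5. For the remainder, express the induction lost in the combined sample as a percentage of the stimulus-only induction, at each time the transcript is induced.
6. Apply the working cutoffs. Inhibition below 20% throughout indicates immediate early, 20–80% indicates probable second phase, and above 80% with no drug-only effect indicates second phase.

The laboratory should choose its eight factors from the immediate early groups in steps 4 and 6, passing over any whose resistance appears only after inhibition at 1 h.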